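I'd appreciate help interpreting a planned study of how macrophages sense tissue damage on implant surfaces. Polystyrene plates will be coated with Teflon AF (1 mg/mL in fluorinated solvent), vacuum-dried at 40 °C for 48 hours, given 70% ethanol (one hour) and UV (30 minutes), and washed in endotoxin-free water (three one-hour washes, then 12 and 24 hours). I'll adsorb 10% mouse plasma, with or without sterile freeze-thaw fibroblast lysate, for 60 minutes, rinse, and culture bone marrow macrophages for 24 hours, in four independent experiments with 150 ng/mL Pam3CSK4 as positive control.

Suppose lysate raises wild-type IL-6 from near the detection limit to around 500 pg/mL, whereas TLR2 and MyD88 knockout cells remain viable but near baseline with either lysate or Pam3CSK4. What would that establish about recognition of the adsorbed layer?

Your plasma-only wells tie the IL-6 response to something the lysate adds, so the question is what its loss in the knockouts identifies. Endotoxin is worth considering, because ethanol and UV do not reliably destroy it. However, contamination of the coating would also stimulate the plasma-only wells, and endotoxin signals through TLR4, which TLR2 knockouts retain. If it accounted for much of the 500 pg/mL, even arriving with the lysate, those cells should still respond.

The knockouts could also be generally poor IL-6 producers, since their failure with Pam3CSK4 confirms the pathway defect without showing competence. But that would require a nearly complete additional defect in viable cells, and TLR2 deletion does not ordinarily cause one. An LPS well for the TLR2 knockouts would confirm this cheaply.

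The ligand's origin is a narrower issue. Mycoplasma lipoproteins activate TLR2 and escape ordinary sterility checks. Nothing here suggests infection, but your fibroblasts should have a current negative test before you call the activity host-derived.

You would have good evidence that the lysate-containing adsorbed layer induces IL-6 predominantly through TLR2 and its adaptor MyD88, with other receptors unable to sustain an appreciable response on their own. That supports TLR2-dependent sensing of damage-derived material on this surface. It would not identify the ligand, demonstrate direct binding, distinguish TLR1 from TLR6 as the partner, or show that other responses, such as adhesion, use the same pathway.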